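Can a sample look excellent because of what it has lost? Geneticists often tidy their data by keeping only positions successfully read in nearly every genome. Unfortunately, positions that differ between individuals fail most often. The finished table has few gaps, and understates the population's diversity.

Soil scientists face a wetter version. After separating minerals in a heavy salt solution, they may wash away the salt, and with it some of the carbon they meant to measure, probably as dissolved matter and fine particles. In each field, the quality of what remains says little about how much is gone.

Consider a stem cell laboratory.

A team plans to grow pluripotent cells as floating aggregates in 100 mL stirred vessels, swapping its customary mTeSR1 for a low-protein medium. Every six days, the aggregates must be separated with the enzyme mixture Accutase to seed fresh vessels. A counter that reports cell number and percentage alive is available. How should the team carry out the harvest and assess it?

Here again, something is done to the whole before the remainder is inspected. Cells that rupture during separation vanish like the rinsed carbon, and the percentage alive, like the tidy genetic table, describes only what is left. The team could approve a method that wastes much of its crop.

The convenient method, stirring in enzyme inside the vessel, can lose 30–70% of cells after a medium change, while more than four fifths of those counted are alive. Equal enzyme time without stirring yields far more, suggesting that some media leave cells vulnerable to fluid forces, although the evidence is narrow.

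The team should therefore choose by recovery, starting with a spare vessel of each medium. Before harvesting, remove 3 mL of suspended culture, pellet it, and digest in 1 mL Accutase for 20 minutes at 37°C, flicking every five minutes and pipetting only at the end. Use that count to calculate what the vessel should deliver. If stirring falls short in the new medium, test gentler harvests, and keep mTeSR1 until one succeeds.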